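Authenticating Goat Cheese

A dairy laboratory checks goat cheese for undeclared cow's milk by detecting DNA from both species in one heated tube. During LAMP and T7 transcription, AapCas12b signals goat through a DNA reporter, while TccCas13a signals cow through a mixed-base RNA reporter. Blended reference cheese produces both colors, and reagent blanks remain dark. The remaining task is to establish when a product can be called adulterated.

Begin by running abundant pure goat DNA and comparing the cow channel with a blank. Once activated, AapCas12b can cleave RNA reporters too, so authentic cheese may appear adulterated. Blanks never activate it and cannot expose this. The effect is not seen in every assay, and a baseline result lets the design stand.

If the channel lights, assign cow detection to HheCas13a with poly(U), a reporter AapCas12b spares. First screen primers and guides to verify a usable one-pot signal, then repeat the goat-only test. Retain TccCas13a solely for an internal control.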